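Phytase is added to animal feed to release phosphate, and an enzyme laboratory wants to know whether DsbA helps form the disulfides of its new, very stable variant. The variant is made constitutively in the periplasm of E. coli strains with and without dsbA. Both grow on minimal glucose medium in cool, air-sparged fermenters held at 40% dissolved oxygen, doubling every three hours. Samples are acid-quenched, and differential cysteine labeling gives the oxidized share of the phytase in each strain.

The telling detail is the three-hour doubling time with constant oxygen, which gives a long-lived protein ample opportunity to oxidize unaided.

In an exponentially growing culture, the ages of stable molecules follow the distribution g·exp(−ga), where a is age and g is growth rate. A molecule remains reduced with probability exp(−ka), where k is its oxidation rate constant. Multiplying and integrating over all ages gives g/(g + k), or

reduced share ≈ oxidation half-time / (oxidation half-time + doubling time).

Even an assumed background half-time of 20 minutes leaves just 20/200, or a tenth, reduced. Equal oxygen settings preserve this masking, whereas withholding oxygen should lengthen the half-time.

Accordingly, grow each strain from a dilute inoculum in screw-cap tubes sealed with no headspace, in parallel with aerated cultures. Transfer growing cells directly into ice-cold TCA at 10% final concentration, label as before, and compare strains at each oxygen level. A gap that widens in the tubes points to DsbA involvement, although the fermenter process may not require it. The behavior of this variant is untested, so use OmpA, which should become markedly reduced in the sealed mutant, to check the setup.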